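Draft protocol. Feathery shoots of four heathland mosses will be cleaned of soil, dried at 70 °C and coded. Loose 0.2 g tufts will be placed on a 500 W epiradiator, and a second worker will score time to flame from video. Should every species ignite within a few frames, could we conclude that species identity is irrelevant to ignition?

Comments. No, because the exposure may be too severe to discriminate. Responses hurried into the time taken by handling all look alike, even when they would differ widely under milder conditions.

Dry moss has very fine leaves, and here they touch the heater, so I suspect that uniformly rapid flames would conceal any species effect. Fine grasses can ignite instantly on such a disc, but take about 1–4 s when raised away from it. Their settings need checking for moss, as follows.

1. Support the tufts on 2-mm wire mesh 1 cm above the disc.
2. Confirm 370–400 °C at the empty mesh.
3. Pilot the finest and coarsest mosses, raising the mesh for immediate ignition and lowering it for smouldering.
4. Fix the height once both flame well after placement, then compare species.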